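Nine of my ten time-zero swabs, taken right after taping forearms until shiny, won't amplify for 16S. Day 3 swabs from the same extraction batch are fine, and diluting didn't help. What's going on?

Most likely there's too little template. Taping until shiny removes most of the stratum corneum, and bacterial DNA can be undetectable after just 15 strips. Good day 3 swabs argue against extraction failure, and no improvement on dilution makes inhibition unlikely.

1. Run 16S qPCR alongside your blanks, spiking one aliquot with known bacterial DNA. Blank-level signal with a normal spike confirms low biomass. Clean up the extract only if the spike is delayed.
2. Try concentrating the remaining extracts, but avoid piling on cycles, which mostly amplifies contaminants. Check your one positive against the blanks too.
3. Next time, take surface and deep baselines from separate patches, one intact and one stripped about 10 times, and use the wound swab just to measure depletion. Usable depth varies between sites and labs, so check yours by qPCR after 0, 5, 10 and 15 strips.

For this run, the first tapes, if saved, or swabs of neighbouring intact skin can stand in as baseline.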